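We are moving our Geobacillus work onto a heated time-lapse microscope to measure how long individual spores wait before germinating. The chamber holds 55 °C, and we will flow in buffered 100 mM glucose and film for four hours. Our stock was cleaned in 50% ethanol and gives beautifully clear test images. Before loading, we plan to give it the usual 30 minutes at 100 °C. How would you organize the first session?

Load that stock without the 100 °C step. Ethanol and heat each activate Geobacillus spores, but heating after ethanol can leave no more than about one in twenty germinating. A camera records the same loss as a manual count, so you would have hardly any waiting times to analyze.

First confirm that the cleanup lasted one hour at 25 °C and was followed by four water washes. If you prefer heat activation, start from spores washed only in water, heat them and cool them on ice.

Before booking a long session, run an endpoint pilot. Divide three independent, water-washed harvests into untreated, ethanol-only, heat-only and ethanol-then-heat aliquots. Hold them at 55 °C with and without glucose, and classify 100–150 spores per sample initially and after four hours. Both grey and dark spores count as germinated.

This pilot matters because the effect is documented in only a few strains. Start filming once a single treatment gives a clear response, and keep that treatment for every movie.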